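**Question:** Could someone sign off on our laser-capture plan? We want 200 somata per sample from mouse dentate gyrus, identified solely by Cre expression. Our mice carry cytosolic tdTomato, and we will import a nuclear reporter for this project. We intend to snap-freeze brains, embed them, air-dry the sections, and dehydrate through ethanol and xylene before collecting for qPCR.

**Best answer:** The import is a workaround for a loss you haven't shown to be unavoidable. Harsh preparation often leaves enough of a strong signal to use. Alkali separates DNA strands, yet some cleaned-up alkaline extracts work in sequencing preparations that require paired strands, and nobody knows quite why.

Your tdTomato may be similarly usable, although here handling matters. Air-drying makes soluble reporters disappear, apparently by leakage, and snap-freezing before embedding also loses tdTomato. Your workflow would make a potentially adequate mouse look useless.

Hold the order, because soluble tdTomato can mark single somata. Embed the brain fresh, barely warm sections onto precooled slides, keep them frozen, then move rapidly through 70%, 95% and 100% ethanol and xylene. Retention varies between labs, so look for distinct somata and switch only if that pilot fails. If you later need dendrites, use a multipass fusion such as ChR2-YFP or eNpHR3.0-YFP, which outlines them even after air-drying and solvents.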